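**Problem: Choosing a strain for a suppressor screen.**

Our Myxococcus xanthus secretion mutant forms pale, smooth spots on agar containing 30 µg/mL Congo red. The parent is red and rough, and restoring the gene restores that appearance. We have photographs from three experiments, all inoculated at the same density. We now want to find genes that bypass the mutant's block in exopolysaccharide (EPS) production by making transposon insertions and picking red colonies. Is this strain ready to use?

**Diagnosis:** The EPS block has not yet been established. Congo red at this concentration can inhibit cells with a damaged envelope, and sparse growth looks pale. Matching inocula does not match later growth, while restoring the gene would repair dye tolerance as well as any EPS defect. Your screen could end up recovering suppressors of dye sensitivity.

**Before building the library:**

1. Spot the parent, mutant, complemented strain and a known EPS-negative strain on plates with and without Congo red. Record thickness and color separately after five days at 33°C.

2. Count survivors even if the spots look full, since a heavy inoculum hides losses. Plate tenfold dilutions in triplicate on 1.5% agar with and without 30 µg/mL dye. For each strain, divide colony-forming units per mL with dye by those without. The parent's ratio divided by the mutant's is the fold sensitivity.

3. Examine EPS on two separate sets of 0.5% agar plates, one with 50 µg/mL calcofluor white and one with 20 µg/mL trypan blue. Require similar growth across strains and weak staining of the negative control. Reduce any dye that impairs growth.

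4. If the mutant is sensitive, compare its susceptibility and the parent's to vancomycin, rifampin and ampicillin. Increased susceptibility to the bulky or hydrophobic drugs, but not to the smaller ampicillin, supports a leaky outer membrane. A single probe can miss this.

**Decision:** Comparable growth with weakness in several stains justifies the screen, using a dye the mutant tolerates. Poor survival with normal alternative stains means Congo red sensitivity with no detectable EPS defect, so there is no demonstrated block to bypass. Plate stains can still miss modest changes. If both defects appear, screen with a tolerated alternative stain.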